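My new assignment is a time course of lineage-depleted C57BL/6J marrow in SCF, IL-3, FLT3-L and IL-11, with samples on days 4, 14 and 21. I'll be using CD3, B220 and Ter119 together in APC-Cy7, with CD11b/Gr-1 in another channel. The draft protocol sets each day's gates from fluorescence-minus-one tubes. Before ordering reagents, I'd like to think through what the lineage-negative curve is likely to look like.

With those gates, the curve may fall further than it should. Mast cells can be the majority by about two weeks, and in this system they can bind antibodies nonspecifically, especially this APC-Cy7 pool. So I should be ready for a broad, dim population on days 14 and 21. A fluorescence-minus-one (FMO) gate would score it as lymphoid or erythroid, since a tube without the antibodies can't show them sticking.

The essential purchase is therefore a set of APC-Cy7 isotype controls matching the three antibodies. At each harvest I'll substitute them at the same concentrations in an otherwise complete, identically treated stain. I'll order anti-FcεR1α in a separate color too, and split the lineage-negative count by that marker.

Fresh marrow will tell me whether real positives clear a raised gate. I need that check because dim positives can be lost and isotypes can differ in stickiness.

I'll keep the FMO gate on days when the controls agree, and gate above the isotype's dim population whenever it stains higher.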